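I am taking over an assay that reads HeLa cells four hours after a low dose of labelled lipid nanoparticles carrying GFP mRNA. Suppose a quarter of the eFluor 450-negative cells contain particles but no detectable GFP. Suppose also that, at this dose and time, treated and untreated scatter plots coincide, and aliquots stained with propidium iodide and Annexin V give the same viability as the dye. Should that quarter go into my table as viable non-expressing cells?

The damaged HeLa cells that slip through a live gate after LNP treatment have a recognisable signature: they form a separate population at lower forward scatter. They contain particles and lack early GFP, and eFluor 450 catches only about half of those that propidium iodide with Annexin V reveals. If they were padding my quarter, I would expect both an extra scatter population and a disagreement between the stains.

Under these conditions I have neither, and both comparisons apply to the very dose and time I am reporting. I therefore have no reason to tighten the gate.

I'll remove debris and doublets, select eFluor 450-negative cells, and set the particle and GFP thresholds with untreated cells. Then I'll divide the particle-positive, GFP-negative count by the live count, and give overall viability next to it. Whether these cells will express later is a question for a time course. For the four-hour table, I'll keep the existing gates and enter them as viable cells with particles and no detectable expression.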